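When does "nothing happened" mean that nothing was demanded? Molecular links gluing two membranes together can seem fixed when only thermal jostling acts on them. Yet when an osmotic shock forces water blisters between the membranes, the stretched links slide aside intact.

Similarly, a peptide that unhooks a sodium channel from its anchor seems inert in resting sensory neurons. It cuts the current in sensitized ones, probably because their extra surface channels need anchoring. Each quiet test misses what a demanding one reveals.

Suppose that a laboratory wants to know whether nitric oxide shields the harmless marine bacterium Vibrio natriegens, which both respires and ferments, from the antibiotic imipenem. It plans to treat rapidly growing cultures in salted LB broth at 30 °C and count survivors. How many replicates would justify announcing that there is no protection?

Every replicate would enjoy the same abundance, and repetition cannot expose an effect that abundance masks. Nutritious broth corresponds to the unstretched link and the resting neuron. In E. coli, nitric oxide protects poorly in such broth but strongly in minimal glucose medium, apparently because well-fed cells retain the membrane energy that killing requires. A false negative in Vibrio is therefore worth suspecting.

Since the answer may depend on the medium, test that before fixing the replicate count. Try the same nonlethal dose in broth and in suitably salty minimal medium with 0.4% glucose. Include an energy-draining uncoupler, such as CCCP, as a positive control that should protect. Measure membrane potential after about 15 minutes, and name the medium in any conclusion.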